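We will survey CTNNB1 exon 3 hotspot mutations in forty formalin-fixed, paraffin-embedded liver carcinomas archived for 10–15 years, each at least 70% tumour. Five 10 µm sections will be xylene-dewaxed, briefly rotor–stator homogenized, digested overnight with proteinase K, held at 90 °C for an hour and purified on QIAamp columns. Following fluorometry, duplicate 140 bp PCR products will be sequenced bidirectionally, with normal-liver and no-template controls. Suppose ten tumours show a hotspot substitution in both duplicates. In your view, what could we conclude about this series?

The first consideration with blocks this old is whether the DNA can support the assay. Formalin fixation and long storage commonly leave fragments of a few hundred base pairs or less, which would defeat a long PCR, but a 140 bp product is well suited to such material. Brief homogenization adds little breakage to DNA that is already this short, and the hour at 90 °C is a standard step that reverses formaldehyde crosslinks. Fragmentation therefore gives no reason to doubt the ten calls.

Fixed tissue can also produce false C-to-T or G-to-A changes through cytosine deamination. These arise in scattered individual molecules, so the same substitution is very unlikely to reach a readable level in two independent PCRs, let alone do so in ten tumours. Bidirectional reads guard against base-calling errors, while clean normal-liver and no-template controls address systematic artefacts and contamination.

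Sensitivity is adequate too. At 70% tumour content or more, a clonal heterozygous mutation should make up roughly 35% or more of the alleles, comfortably above the approximately 15–20% needed for Sanger sequencing. Tumours with clean wild-type traces can reasonably be scored as negative for clonal substitutions in the region read.

Ten of forty is 25%, with a 95% confidence interval of roughly 13–41% when generalizing to similar tumours. That is in keeping with the usual frequency in hepatocellular carcinoma. Substitutions at codons 32–37, 41 and 45 impair the phosphorylation or recognition that marks β-catenin for degradation, stabilizing the protein and promoting Wnt signalling.

You could conclude that a quarter of the carcinomas in this series carry genuine CTNNB1 exon 3 hotspot substitutions of the kind expected to activate β-catenin.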